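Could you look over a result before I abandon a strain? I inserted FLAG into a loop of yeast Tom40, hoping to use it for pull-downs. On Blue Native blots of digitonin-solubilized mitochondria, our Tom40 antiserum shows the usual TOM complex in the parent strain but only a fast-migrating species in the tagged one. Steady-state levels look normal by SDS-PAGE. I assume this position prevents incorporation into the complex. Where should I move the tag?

Keep the strain for now. Even a polyclonal can recognize a small species while overlooking the mature complex, if FLAG disrupts a major epitope and partner subunits cover others.

Verify outer membrane delivery by fractionation and protease treatment, with an intermembrane space protein as your integrity control, and check solubility in digitonin. Then blot a single extract in duplicate, using antiserum and anti-FLAG. Include the parent and a functional Tom40 tagged at another site. Optimize each dilution on native blots and compare exposures.

Whatever those show, measure import of a matrix precursor and test complementation at native expression, with the tagged allele as the sole copy. This is essential because anti-FLAG can miss the complex too.

If either probe finds a specific full-size band, some TOM complex assembles, although a partial defect remains possible. If neither does but import persists, the complex may be masked, scarce or fragile in detergent, or the smaller form may work. Blame assembly or stability when both probes find only small species and import suffers accordingly.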